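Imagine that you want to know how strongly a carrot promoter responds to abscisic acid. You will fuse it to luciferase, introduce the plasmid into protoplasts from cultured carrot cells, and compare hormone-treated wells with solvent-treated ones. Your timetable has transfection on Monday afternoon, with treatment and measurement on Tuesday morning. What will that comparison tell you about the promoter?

The light in each well comes from whatever active luciferase is present, including enzyme made before you added hormone. Now, in Arabidopsis suspension-culture protoplasts, an ARR5 reporter left overnight glows more without treatment and responds far less to cytokinin. My own suspicion is that stockpiled enzyme drowns out the response. Start at six hours and you get a modest, reproducible induction.

For that cytokinin assay, you can also add 0.5–2 µg of ARR2 plasmid to 3 µg of reporter and gain around sevenfold or more. You must then score inhibitors with and without it, because it masks ARR4, ARR7 and ARR15. Your signal is abscisic acid, so leave ARR2 out.

Will carrot suffer overnight too? It might, and then Tuesday's plate would make a good promoter look feeble. So transfect one batch early on Monday. Start half at six to eight hours and half on Tuesday, each with replicated hormone and solvent wells. Divide treated-minus-mock signal by the replicate scatter, and measure your promoter on whichever schedule scores higher.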